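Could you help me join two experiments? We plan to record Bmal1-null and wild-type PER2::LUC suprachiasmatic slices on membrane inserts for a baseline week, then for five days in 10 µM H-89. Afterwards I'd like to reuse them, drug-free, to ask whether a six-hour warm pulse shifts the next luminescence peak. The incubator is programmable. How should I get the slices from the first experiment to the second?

Your second experiment needs a rhythm that you have just stopped, in tissue that has an unusual way of generating it. Removing an inhibitor and restarting a process are separate events, and a procedure that achieves both in normal tissue may achieve only the first in an impaired one.

Here the impaired tissue is the null slice, whose irregular rhythm depends on coupling between cells. If it is still silent when you warm it, there will be no peak to shift, and you could blame the genotype's temperature response for an aftereffect of H-89.

After days in this drug, wild-type slices resume at once, but nulls usually stay arrhythmic after one medium change and restart only after a second. The evidence is limited, and nobody knows why it happens.

Lift each insert into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin, seal it, and record at 36 °C. I suggest three to seven days, followed by another transfer and at least another week of recording. Treat both genotypes alike, and give the warm pulse only to slices showing repeated peaks at intervals comparable to their own baseline.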